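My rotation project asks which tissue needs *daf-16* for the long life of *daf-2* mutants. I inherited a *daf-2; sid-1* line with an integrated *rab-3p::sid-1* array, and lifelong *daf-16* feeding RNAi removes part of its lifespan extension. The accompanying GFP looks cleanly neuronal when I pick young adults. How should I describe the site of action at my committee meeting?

Say that *daf-16* is needed in cells expressing the array, and that these could be neurons, aging intestine or both. Clean fluorescence at picking does not settle it, because *rab-3* constructs can acquire gut expression roughly five days into adulthood, with most of the lifespan still ahead. That observation rests on few lines, and the timing in *daf-2* animals could differ.

To narrow the claim, look again on days 1, 5, 10 and beyond, using equally old nontransgenic worms to discount autofluorescence. Challenge your line with *elt-2* (gut), *bli-3* (hypodermis) and *unc-112* (muscle) RNAi beside RNAi-competent and unrescued animals. Those phenotypes can miss late leakage, so the key test is whether RNAi silences a fluorescent reporter outside neurons as well as inside them in old adults. Confirm too that *daf-16* RNAi leaves unrescued *daf-2; sid-1* survival unchanged.

Finally, try intestinal knockdown with *nhx-2p::rde-1* in *daf-2; rde-1* worms. If it reproduces the loss, leakage is a possible explanation. If verified knockdown does nothing, neurons become more convincing.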